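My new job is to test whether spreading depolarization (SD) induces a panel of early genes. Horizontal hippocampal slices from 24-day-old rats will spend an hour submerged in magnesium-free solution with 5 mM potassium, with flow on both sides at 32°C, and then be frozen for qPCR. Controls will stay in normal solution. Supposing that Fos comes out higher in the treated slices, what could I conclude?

The design treats exposure to a solution as proof that a particular event took place. That's only safe if the solution produces that event in this very preparation. Change the animal or the apparatus and it may produce something else, which an assay made afterwards won't distinguish.

My tubes would be labelled SD, but the tissue is submerged rat hippocampus. Seizure-like activity induces Fos too, so I could report a convincing SD response from slices that never had one. All I could really conclude is that the treatment raises Fos.

Under these conditions I should expect seizure-like events in about 75% of slices and little or no SD. Neither youth nor two-sided flow changes that for rats. Frequent spontaneous SD under submersion is a mouse result, and even there it depends on the chamber, at roughly 80% with flow on both sides against 20% with flow on one.

To say anything about SD, I'll use mice in the same chamber and monitor every slice in CA3 for the hour. A DC shift near −3 mV with a transmission wave moving at 3–4 mm/min will indicate SD, while a shift near −0.7 mV with faint, almost simultaneous brightening will indicate a seizure-like event. I'll set cutoffs from our own recordings, log both events and their times, and group the RNA samples by what each slice actually did.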